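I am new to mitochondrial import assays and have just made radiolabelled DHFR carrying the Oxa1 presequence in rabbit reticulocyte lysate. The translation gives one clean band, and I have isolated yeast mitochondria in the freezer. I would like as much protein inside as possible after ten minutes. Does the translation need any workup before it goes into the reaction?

No, use it as it is. In particular, skip ammonium sulfate precipitation and 8 M urea. Unfolding DHFR sounds helpful, and it can be with a weak presequence like that of Atp5. However, the strong Oxa1 presequence binds TOMM34, a co-chaperone in the lysate that keeps the precursor soluble and assists import, partly through Tom70. The workup probably strips off this help, so you can end up importing less.

Warm roughly 50 µg of mitochondria with intact Tom70 at 30°C for ten minutes in import buffer plus 2 mM each of ATP and NADH. Pipette in undiluted lysate last, mixing immediately, because this fusion aggregates when left diluted without mitochondria. Begin with 1% by volume and adjust lysate and mitochondria until the signal stops rising. Finish by diluting tenfold in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

To confirm the choice, import treated and untreated halves of one translation, each with and without membrane potential. Keep whichever gives more potential-dependent mature protein after proteinase K digestion.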